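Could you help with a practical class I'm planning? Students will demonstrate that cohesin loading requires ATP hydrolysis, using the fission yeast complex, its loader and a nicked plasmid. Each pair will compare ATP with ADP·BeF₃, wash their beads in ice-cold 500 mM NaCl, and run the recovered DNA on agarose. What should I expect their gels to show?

Your gel reports that something is present, while your lesson is about whether it has completed a task. Presence is the easier standard, so it tends to overstate success. Zinc-finger protein preparations, for example, often give the correct blot band yet fail to yield a DNA-binding motif, for reasons unknown.

Your reassuring band will be the plasmid, and you should expect it in both lanes. Without hydrolysis, cohesin and loader close a channel around DNA that hasn't yet entered the main ring. Students would reasonably conclude the opposite of what you intend.

That intermediate survives cold salt, and a restriction digest won't identify it, because cut DNA slides out of either enclosure. It does come apart during a long warm incubation. Have each pair divide their washed beads in nucleotide-free 500 mM NaCl, leaving half on ice and half at 32°C. The warmed analog lane should fade toward a no-nucleotide control, while the warmed ATP lane largely persists. Book the full 60 minutes for this, since a few may not suffice.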